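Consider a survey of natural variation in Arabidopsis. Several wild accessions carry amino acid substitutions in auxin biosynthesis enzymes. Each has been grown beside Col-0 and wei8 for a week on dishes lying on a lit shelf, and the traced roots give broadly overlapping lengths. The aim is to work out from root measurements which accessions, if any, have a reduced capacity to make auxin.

Start with what produces a root measurement. Growth reflects both genotype and conditions, and a modest auxin shortage may have almost no visible effect on horizontal plates in steady light. Since wei8 (taa1) has a known biosynthesis defect and still resembles Col-0 here, resemblance to Col-0 cannot clear any accession.

It follows that we need conditions in which a small shortage has large consequences. Darkness followed by light shortens wei8 roots on horizontal plates. On vertical plates, that schedule also severely disturbs gravitropism and makes meristems degenerate. This step rests on observation, mainly images of one mutant from one laboratory, and its mechanism is unknown. Every plate therefore needs both controls.

1. Sow Col-0, wei8 and the accessions in a row on replicate plates of MS with 1% sucrose and about 1% agar.
2. Stratify for three days at 4°C, then give two hours of light.
3. Stand the plates vertically at about 22°C for three days in darkness and four in continuous light.
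4. Photograph the undisturbed roots. Measure each root's length, L, and the downward distance from base to tip, D. A straight descending root has D equal to L, whereas wandering adds more length than depth. The vertical growth index, D/L, therefore falls from one as direction is lost.
5. Examine propidium iodide-stained tips by confocal microscopy, recording meristem size and the fraction degenerated.

The same logic governs interpretation. Negative results carry weight only if Col-0 is straight and intact while wei8 is clearly defective. Otherwise, vary orientation and lighting until you find the best separation. Accessions differ at many loci, including transport and signaling genes, so confirm candidates by rescue or by measuring auxin under the same conditions. Report orientation and light history, and remember that some weak variants may respond differently or matter only in other tissues.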